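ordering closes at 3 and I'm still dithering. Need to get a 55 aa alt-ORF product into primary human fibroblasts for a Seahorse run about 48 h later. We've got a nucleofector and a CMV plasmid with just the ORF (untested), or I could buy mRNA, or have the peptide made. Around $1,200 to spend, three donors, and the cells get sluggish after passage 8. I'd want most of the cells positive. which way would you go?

I'd buy the mRNA. It usually reaches 80% or more of primary fibroblasts with little toxicity. Plasmid nucleofection is patchier and the stress can alter respiration, while a 55-residue peptide could eat your budget without reaching the right compartment.

1. Order about 100 µg of capped (Cap 1), polyadenylated, N1-methylpseudouridine mRNA with the vendor's standard UTRs. Include a small tag if you have no antibody, at the C terminus unless that end matters. Confirm price and lead time before 3, since custom synthesis can take several weeks and much of your $1,200.
2. Add a small stock EGFP mRNA with matching chemistry and a small vial of MessengerMAX. Keep early passages frozen until the shipping date is firm.
3. Pilot one donor in a 24-well plate with 100, 250 and 500 ng per well and about 1 µL reagent. Stain for your protein at 24 and 48 hours, because GFP can long outlast a microprotein. If it fades, transfect 24 hours before the run instead.
4. For a 96-well Seahorse, seed about 10,000 to 15,000 cells per well and transfect in the plate the next day. Scale down the lowest effective dose, probably to 20 to 50 ng, and change the medium after four to six hours.
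5. Run all three donors at matched passage with ORF, EGFP and reagent-only groups, five or six wells each. Titrate FCCP beforehand and normalize to nuclear counts.

If the quote is too high or slow, order a T7 kit with capping and tailing reagents plus the modified nucleotide, and make the mRNA yourself. Your plasmid can be the PCR template, with the T7 promoter on the forward primer.

If neither fits, nucleofect about 2 µg of endotoxin-free plasmid per 500,000 cells alongside empty vector, accepting that perhaps half will be positive. Before relying on that plasmid for either fallback, try it in HEK293 cells this week for a cheap check that the protein accumulates. If you see nothing there or in the mRNA pilot, don't assume the protein is unstable, since ribosomes sometimes scan past an alt-ORF stripped of its native upstream sequence. Try restoring that sequence with its ATGs mutated and compare in cells. The benefit is uncertain for any given ORF and may be smaller with mRNA than with plasmid.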